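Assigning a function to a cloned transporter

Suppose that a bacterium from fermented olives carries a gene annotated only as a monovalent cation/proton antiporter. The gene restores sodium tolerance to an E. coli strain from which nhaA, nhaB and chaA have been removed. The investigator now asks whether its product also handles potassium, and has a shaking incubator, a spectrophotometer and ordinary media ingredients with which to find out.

The mutant host becomes more resistant to alkali when given potassium. Supplying plenty of the substrate, although intuitive, therefore spoils the test: in 87 mM KCl, even vector-only cells multiply at pH 8.0. Half a unit higher they fail, but so may cells with a functional exchanger.

**Use pH 8.0, add no KCl, and wait 24 hours.** A litre of medium needs 10 g tryptone and 5 g yeast extract in 100 mM HEPES–Tris. These nutrients bring adequate potassium. Avoid NaCl and both sodium and potassium hydroxide. Seed at 1% from an unsupplemented pH 7.0 culture at OD600 1.0, and grow at 37 °C.

Turbidity suggests K⁺/H⁺ antiport provided that a known positive grows, vector and Na⁺(Li⁺)-only controls stay clear, and all strains grow at pH 7.0. The conditions are not widely validated, so if necessary select the mildest pH from 7.5 to 8.5 that resolves the controls. Follow growth with an acridine orange assay in everted vesicles, and follow failure with a retest in 87 mM KCl to allow for low affinity.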